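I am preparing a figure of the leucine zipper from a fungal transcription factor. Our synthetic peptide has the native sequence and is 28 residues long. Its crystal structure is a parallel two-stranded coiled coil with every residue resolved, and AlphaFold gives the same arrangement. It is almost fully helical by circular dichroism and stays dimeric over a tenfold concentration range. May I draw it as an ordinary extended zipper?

Yes, draw the extended parallel dimer. Agreement among a crystal, a prediction and a mass can mislead when chains are long enough to double back and pack as a four-helix dimer of identical weight. Such cases need length and thickness measured by solution X-ray scattering. Your peptide has only four heptads, so a turn would leave arms of about a dozen residues, too short to make a credible rival to a normal zipper. Use the crystal coordinates, and cite the helicity and mass as support in the legend.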